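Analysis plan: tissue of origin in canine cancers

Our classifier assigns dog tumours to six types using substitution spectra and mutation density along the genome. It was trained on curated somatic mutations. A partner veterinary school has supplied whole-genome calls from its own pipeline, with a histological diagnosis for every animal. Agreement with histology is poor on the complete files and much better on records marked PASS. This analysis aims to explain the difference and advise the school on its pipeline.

We will first test whether one systematic artefact causes most of the loss. Simply counting rejected calls would miss this, because scattered errors tend to leave a tumour recognisable, while a recurring error can bias every sample alike.

With the model frozen and some dogs reserved, we will measure accuracy on complete files (U) and passing calls (F). Within each diagnosis, we will compare the 96-class spectra of rejected, passing and training mutations. Classes inflated across unrelated diagnoses will be examined for a shared context, particularly single-base repeats.

Each candidate will then be deleted alone, using flags or context to protect real mutations. From the resulting accuracy, R, we will report (R − U)/(F − U). The strongest candidate will be retested in the reserved dogs against deletion of equally many rejected calls from other classes.

One artefact can explain roughly four-fifths of such a gap, although the evidence is narrow and may not extend to dogs. If none dominates, we will delete candidates cumulatively. Diagnostic predictions will use full filtering regardless.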